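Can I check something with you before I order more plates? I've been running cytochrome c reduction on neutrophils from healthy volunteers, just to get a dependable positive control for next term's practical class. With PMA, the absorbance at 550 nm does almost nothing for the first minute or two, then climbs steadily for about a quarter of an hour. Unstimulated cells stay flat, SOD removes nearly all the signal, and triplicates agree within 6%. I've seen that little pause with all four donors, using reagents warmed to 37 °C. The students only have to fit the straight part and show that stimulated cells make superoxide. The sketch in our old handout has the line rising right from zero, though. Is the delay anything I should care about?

No, that pause is normal, so go ahead and order the plates. PMA has to activate protein kinase C, and the oxidase subunits must then assemble at the membrane, which commonly takes a minute or two. Your flat controls, SOD inhibition and tight triplicates show that the assay is working well. The old sketch is just simplified.

For the handout, I'd redraw the curve with the lag and tell students to:

1. Start reading as soon as they add PMA, every 30 seconds or so.
2. Fit the straight section, roughly 3 to 12 minutes, without forcing it through the origin.
3. Subtract the slope with SOD to get the superoxide-dependent rate.

Keep the class reagents at 37 °C too, since cooler cells lag longer and respond more slowly.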